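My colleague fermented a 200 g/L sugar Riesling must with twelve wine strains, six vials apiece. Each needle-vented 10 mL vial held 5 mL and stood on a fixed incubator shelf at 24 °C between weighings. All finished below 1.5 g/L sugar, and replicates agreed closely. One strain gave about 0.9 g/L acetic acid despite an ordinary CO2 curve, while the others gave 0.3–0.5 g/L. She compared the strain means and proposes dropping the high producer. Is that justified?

The vials held 5 mL and stood on a fixed shelf, so she already used the most repeatable configuration tested at this scale. Her reading is sound.

High acetic acid beside an unremarkable CO2 curve deserves suspicion when small vented vials have been shaken. That motion widens the spread among replicates, probably through oxygen uptake. It commonly trims acetic acid at a 5 mL fill, yet at 3 mL it pushes acetic acid and acetaldehyde well outside the wine range, while averaged curves continue to resemble those of larger shaken fermenters.

Nothing was shaken here. In addition, the wines are dry, and eleven strains lie within the usual 0.2–0.6 g/L. Excess aeration would be expected to raise values across the panel.

She should go ahead with her comparison, report each mean with its standard deviation, and drop the high producer for this must. Vial performance is not consistent across laboratories, so it is worth documenting her own from the existing data. Within each strain, 100 × standard deviation / mean for total CO2 loss should be below about 3%.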